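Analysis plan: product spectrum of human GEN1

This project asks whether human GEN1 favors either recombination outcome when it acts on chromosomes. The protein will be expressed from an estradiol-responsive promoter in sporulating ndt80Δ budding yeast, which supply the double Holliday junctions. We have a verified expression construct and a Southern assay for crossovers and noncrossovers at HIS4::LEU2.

Once junctions have accumulated, at about seven hours, we will halt new breaks by anchoring away Rec104-FRB with 1 µg/mL rapamycin. GEN1 will be induced roughly an hour later, provided a rapamycin-only pilot shows that junctions and both products have plateaued. The endpoint is crossovers gained divided by noncrossovers gained after induction, within that culture, with one indicating no bias.

We will not rely on subtracting uninduced cells. Breakage otherwise continues throughout arrest, and GEN1 would probably intercept intermediates destined to become noncrossovers, so subtraction could make unbiased cleavage appear crossover-specific.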